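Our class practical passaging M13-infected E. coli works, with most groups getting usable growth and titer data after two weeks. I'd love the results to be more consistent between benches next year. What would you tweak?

I'd standardize the starting material and the titering first, since much of the spread between benches usually comes from dilution technique and the state of the host cells.

Give everyone aliquots of one titered phage stock and one host culture, grown with selection for the F′ (tetracycline at about 10 µg/mL for XL1-Blue or ER2738). For plaque assays, supply a shared culture at an OD600 near 0.5, grown at 37°C and used promptly, because cooled or overgrown cells have fewer F pili. Dispense top agar in 3 mL portions and hold it at 47 to 50°C.

Have students make tenfold dilutions as 100 µL into 900 µL, mixing and changing tips at every step. They should plate three dilutions in duplicate and count plates with roughly 30 to 300 plaques. Ten minutes spent pipetting water onto a balance catches both poor technique and bad pipettes. Fix the transfer dilution, culture volume and harvest time too, and carry an uninfected tube at each bench to reveal stray phage.

If you add only one thing, make it a reference phage stock that every group titers alongside its samples. If those counts disagree, work on the assay, and if they agree while the samples differ, look at the passaging. Agreement within two or threefold is good going for a class.

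If titers fade at some benches despite good growth, unmarked M13 may be dropping out, which can happen even under F′ selection. Try adding about 1% fresh uninfected starting cells to every inoculum, controls included, since new infections probably sustain production.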